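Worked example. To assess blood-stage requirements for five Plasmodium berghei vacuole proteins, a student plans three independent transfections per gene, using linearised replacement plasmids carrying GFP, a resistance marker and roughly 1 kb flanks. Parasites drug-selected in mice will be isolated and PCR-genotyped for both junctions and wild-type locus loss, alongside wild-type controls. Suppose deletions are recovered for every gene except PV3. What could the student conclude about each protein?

Let's start with the four recovered deletions. If we have both junctions and have lost the wild-type locus, parasites are multiplying without that gene. For PV3 we have only an absence, so we ask what else differs between it and the successes. Shared transfection and selection methods largely cancel, but the locus and construct do not.

Could PV3 simply resist recombination? That would have to suppress integration enough to defeat three independent attempts. P. berghei integrates linear DNA by homologous recombination across most of its genome, and 1 kb flanks are normally adequate, so this is possible but unlikely. Could the mutant be alive but very slow? That is more plausible, because we recover only parasites that grow out in mice, so our wording should allow for it.

We conclude that the four deleted proteins are individually dispensable for asexual blood-stage growth, although they may affect growth rate or other stages. PV3 is probably essential, or important enough that mutants cannot be recovered. To strengthen that inference, we could use the same flanks to insert a functional PV3 copy, confirming that the locus can be targeted, and then use conditional depletion to show the requirement directly.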